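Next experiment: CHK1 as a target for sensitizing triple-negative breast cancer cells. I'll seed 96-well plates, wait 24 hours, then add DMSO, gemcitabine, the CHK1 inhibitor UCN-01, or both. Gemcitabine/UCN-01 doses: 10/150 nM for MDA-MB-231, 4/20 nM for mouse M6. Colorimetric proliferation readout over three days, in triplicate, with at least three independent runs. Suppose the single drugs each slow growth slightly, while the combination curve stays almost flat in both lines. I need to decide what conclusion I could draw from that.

If I imagine this conclusion proving wrong despite clean controls, the likeliest weak step is going from UCN-01 to CHK1. UCN-01 is a staurosporine analogue that also inhibits PKC isoforms, PDK1 and other kinases, and vehicle and single-drug wells can't reveal which target matters. For the interpretation to fail, though, those other targets would have to supply most of the sensitization. UCN-01 inhibits CHK1 at low nanomolar concentrations, so 20 to 150 nM is a sensible cellular range. Gemcitabine stalls replication forks, making cells depend on CHK1 to stabilize them and delay mitosis. Little effect alone and a strong effect together is just what that mechanism predicts. Other kinases may contribute, but I doubt they dominate in both lines.

I also wonder whether two small effects could simply add up to a flat curve. As a rough example, if controls grow sixfold and each drug leaves 80% of the control signal, independent action leaves 64%, which is still nearly fourfold growth. A flat curve would end near 17%. That gap is too wide for independent effects, unless the controls saturated the assay early and concealed substantial single-drug inhibition, which the time course should reveal as a plateau.

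So I'd conclude that UCN-01 sensitizes both lines to gemcitabine, suppressing growth more than independent action predicts at these doses, and that this supports CHK1 as a sensitizing target. I'd describe it as inhibition of net growth, since a flat colorimetric signal can mean arrest or a balance of division and death. Reproducing the effect with CHK1 knockdown or a more selective inhibitor would secure the target assignment, and a dose matrix would show how broadly the synergy holds.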